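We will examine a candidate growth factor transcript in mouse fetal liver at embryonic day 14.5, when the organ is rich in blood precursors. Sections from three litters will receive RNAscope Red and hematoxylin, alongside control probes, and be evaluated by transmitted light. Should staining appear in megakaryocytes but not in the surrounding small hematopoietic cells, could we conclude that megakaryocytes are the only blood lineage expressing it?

Reviewer's comment. A claim of exclusivity rests on the negatives, and yours would come from the places where a positive is hardest to recognise. Whenever dense background conceals low signal, the strongest source can appear to be the sole source.

Fetal liver is packed with erythroid precursors whose nuclei take up hematoxylin heavily. In adult marrow, comparable crowding hides red dots in small cells while megakaryocytes stand out. I cannot say that it does so for this organ and transcript, but your proposed result would fit either restricted expression or widespread, masked expression. It would establish only that megakaryocytes express the gene.

Please add TRITC/Cy3 imaging of the same fields before describing any population as negative. No further staining is required, because the red product fluoresces. With so many erythroid cells present, autofluorescence will need care: image the negative probe at identical settings, derive thresholds from it, and discount signal that is diffuse or shared with the green channel. Masked expression should appear as discrete dots in cells that looked unlabelled by transmitted light. Present the two views side by side, and write "not detected in surrounding cells" only if they remain below threshold in fluorescence while the positive probe confirms that their RNA is preserved.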